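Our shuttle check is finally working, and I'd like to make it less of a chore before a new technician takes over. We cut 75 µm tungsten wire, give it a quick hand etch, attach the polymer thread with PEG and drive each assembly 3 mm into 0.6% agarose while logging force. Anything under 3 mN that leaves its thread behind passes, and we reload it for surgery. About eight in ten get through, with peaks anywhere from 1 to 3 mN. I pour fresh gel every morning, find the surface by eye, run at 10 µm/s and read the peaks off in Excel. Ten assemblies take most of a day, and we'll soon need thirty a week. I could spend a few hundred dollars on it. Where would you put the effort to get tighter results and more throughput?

I'd put the effort into reproducible tips and a faster run. Hand etching is the likeliest source of your spread, and 3 mm at 10 µm/s costs five minutes per insertion.

- Build an etching jig with a fixed immersion depth, a timer and a regulated supply. Around 1 M NaOH at a few volts is a reasonable start. Etch in batches and reject hooked or blunt tips under a microscope before attaching threads. Sharp tips tend to cut straight cracks in agarose, while blunt ones can open conical cracks and compress the gel, so force climbs steeply. This is uncertain for your wire, and friction also raises force, so film a few high and low force assemblies with DiI (2 mg/mL in ethanol) to see the cracks, and check withdrawal force for drag.
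- Standardize the PEG with a fixed molecular weight, dip length and drying time, since a blob adds force.
- Try 100 µm/s, or your surgical speed, on ten assemblies alongside ten at the old setting. Speed changes both force and PEG dissolution time, so recheck the 3 mN limit and set a fixed release wait.
- Pour a week's gel into small sealed cups, refrigerate them and use them at room temperature.
- Script contact detection from the force trace, extraction of the peak and post-puncture slope, and the pass decision, replacing both the visual zero and Excel.

Spend the money on the supply, a USB microscope and quick-swap holders. Run one bare reference shuttle each session to distinguish gel drift from assembly variation, and record whether each failure was force or release. Before handing over, have the technician run ten from your written protocol, with photographs of good and bad tips.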